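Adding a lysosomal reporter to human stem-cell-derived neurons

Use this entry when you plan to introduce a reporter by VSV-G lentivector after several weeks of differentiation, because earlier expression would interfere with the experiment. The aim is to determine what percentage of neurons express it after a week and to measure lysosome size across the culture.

1. Pilot hyaluronidase before raising the vector dose. It increases transduction of established rat cortical neurons, likely by digesting a surrounding matrix that extra vector leaves intact. Neither its usefulness nor its safety can be taken for granted in human cells.
2. Make up bovine testicular hyaluronidase (Type I-S) fresh, because this is the preparation known to work in rat cultures.
3. Add 0, 10 or 30 U/mL to matched wells along with the usual vector dose. Treat 30 as the ceiling. This range alone causes no detectable additional death in rat cultures, but 300 U/mL kills most cells.
4. Leave it for at least 48 hours. Briefer treatment may be enough, but this timing is the tried one.
5. Measure death after three days and neuron numbers after seven, because a better percentage can conceal cell loss.
6. Also measure reporter-positive neurons and lysosome size at seven days, since surviving cells could still be altered.
7. Adopt the lowest concentration with a worthwhile gain. Leave the enzyme out if labelling fails to improve, neurons disappear or lysosome size changes.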